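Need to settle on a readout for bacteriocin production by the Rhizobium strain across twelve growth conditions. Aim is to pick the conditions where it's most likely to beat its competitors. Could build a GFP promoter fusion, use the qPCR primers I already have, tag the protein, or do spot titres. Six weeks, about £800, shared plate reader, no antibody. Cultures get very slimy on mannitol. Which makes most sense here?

I'd use spot titres, because they measure active bacteriocin and fit your budget and deadline. GFP and qPCR only report expression, which can be high without any killing if the bacteriocin stays inside the cells, and a tag could impair activity.

Grow three independent cultures per condition, sampling in late exponential and stationary phase. Spot 5 to 10 µL of twofold supernatant dilutions on a standardised sensitive lawn, alongside uninoculated media and a frozen reference supernatant. For slimy cultures, dilute by a known factor, spin hard and filter through PES. Record titres per mL and per unit of pellet protein, since slime distorts OD.

Spend the last three weeks competing the strain against real competitors in your best three conditions and one poor one, ideally with a nonproducing control, because growth and target sensitivity also decide who wins. If supernatants are inactive, use colony overlays, and spot a filtered cell lysate to check for bacteriocin that is made but not released.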